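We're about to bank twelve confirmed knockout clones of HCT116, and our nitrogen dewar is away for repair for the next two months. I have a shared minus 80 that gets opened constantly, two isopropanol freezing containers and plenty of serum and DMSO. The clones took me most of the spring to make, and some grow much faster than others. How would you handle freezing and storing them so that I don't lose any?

I'd freeze them now and send half the vials to someone else's nitrogen tank, whether a neighbouring lab's or a core facility's. Two months at minus 80 is usually fine for HCT116, so your main risks are repeated warming and having everything in one freezer.

Freeze each clone when it reaches 70 to 80% confluence, letting slow ones go in later batches. Make at least six vials each, with 1 to 2 million cells in 1 mL of cold 90% serum and 10% DMSO. Handle one clone at a time to avoid mix-ups, and save a pellet for genotyping and some spent medium for mycoplasma testing.

Your containers probably hold 12 or 18 vials each, so plan on two or three rounds. Leave them overnight at minus 80, and bring them back to room temperature before reuse. Move the vials on dry ice to a box low down at the back, inside a lidded polystyrene container to buffer door openings. If nobody has nitrogen space, put the duplicates in a second minus 80.

Keep each clone growing until a test vial, thawed after about a week, has recovered well. Bank a couple of extra vials of the slow growers, plus the parental line, and transfer everything on dry ice once the repaired dewar is holding its level.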